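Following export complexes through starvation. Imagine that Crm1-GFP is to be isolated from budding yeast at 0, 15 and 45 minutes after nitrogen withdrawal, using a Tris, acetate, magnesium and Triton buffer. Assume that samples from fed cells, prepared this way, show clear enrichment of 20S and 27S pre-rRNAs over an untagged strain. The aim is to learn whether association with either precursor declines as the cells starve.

A decline can be measured only from a detectable starting point. Crm1 pulldowns sometimes lack one in this type of buffer, yielding the receptor without even its established pre-ribosomal cargoes. That outcome calls for trying the complete phosphate/NaCl buffer with EDTA, fluoride, vanadate and NP-40. In the present example, however, fed cells already give enriched 20S and 27S. The assay detects both cargoes, and reformulating it would solve no problem.

Collect tagged and untagged cells at each time, keeping the interval between harvest and lysis constant. Reserve some of each extract as input, and apply equal amounts to the beads. After identical binding and washing, measure Crm1 by Western blot and the two precursors by Northern blot.

Subtract the untagged background and divide each RNA signal by the recovered bait. Then compare its trend with that of the same RNA in the input. Starvation suppresses ribosome synthesis, so a weaker band may reflect a smaller supply of precursor. With these ordinary controls in place, carry out the whole time course in the existing Triton buffer.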